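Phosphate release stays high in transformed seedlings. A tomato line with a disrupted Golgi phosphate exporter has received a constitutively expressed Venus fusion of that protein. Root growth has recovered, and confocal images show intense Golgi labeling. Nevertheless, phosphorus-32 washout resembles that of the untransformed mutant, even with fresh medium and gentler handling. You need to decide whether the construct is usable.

The fusion may be active but too abundant. Mutant cells apparently secrete phosphate trapped in the Golgi, whereas overexpressors probably lose it through traces of transporter at the plasma membrane. Washout alone cannot tell these apart.

To resolve this, put the same fusion under the endogenous promoter before redesigning the protein. Select at least two mutant-background lines with roughly wild-type transcript abundance. Label them for about two hours together with wild type, mutant and constitutive seedlings, wash cold, and collect effluent in nonradioactive phosphate medium. Calculate M / (M + T), where M is medium counts and T is tissue counts. Accept the fusion if the new lines return to normal. If they remain high, suspect the fusion itself.

To explain the original line, check that nitrate release is unchanged, and examine protoplasts for dim Venus signal overlapping a plasma membrane marker. Also compare overexpression with empty vector in wild-type leaves, as the effect varies between proteins. Selective extra release with surface labeling points to misplaced activity, although it does not directly demonstrate transport there.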